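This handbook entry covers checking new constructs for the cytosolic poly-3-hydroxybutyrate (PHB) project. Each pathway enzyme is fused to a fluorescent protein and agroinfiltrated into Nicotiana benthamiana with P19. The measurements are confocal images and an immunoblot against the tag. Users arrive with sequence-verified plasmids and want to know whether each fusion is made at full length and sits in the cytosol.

Choose the sampling day to suit what you measure. Assays of the polymer need a repeat infiltration on day 5 and collection on day 13, because cytosolic PHB can still be undetectable when expression is highest. This check measures the proteins themselves, so the usual early sampling is correct.

1. Mix construct and P19 strains equally at matched OD600, so that every fusion receives a comparable dose.
2. Infiltrate mature leaves once and mark the patches. Include a P19-only patch to reveal autofluorescence and nonspecific bands.
3. Image on days 3–5, when fluorescence is normally strongest. Compare with a free fluorescent protein to help recognise the cytosolic pattern.
4. Freeze tissue on the same day and run the blot. Check the band size, because a cleaved tag can still fluoresce.
5. Do not hold the plants until day 13. By then, free cytosolic enzymes may have dropped below detection.
6. Report size and location only, since these readings do not establish how much polymer a construct will make.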